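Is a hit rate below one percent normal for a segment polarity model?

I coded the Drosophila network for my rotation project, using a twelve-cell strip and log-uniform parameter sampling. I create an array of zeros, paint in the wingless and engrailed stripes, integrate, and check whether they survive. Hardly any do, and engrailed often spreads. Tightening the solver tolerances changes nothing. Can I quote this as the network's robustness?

Change your starting array first. In embryos, ci and ptc precede engrailed. Your zeros let Wingless activate engrailed before its repressor CN exists, spoiling otherwise viable runs.

Separately for each sample, set EN and HH to zero in one cell and use a root finder to obtain steady ci, CI, CN, ptc and PTC levels. Start all non-engrailed cells there, keeping your painted stripes. Expect several times more hits, although the factor is model-dependent. Check by running your samples from both starts, and quote both rates.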